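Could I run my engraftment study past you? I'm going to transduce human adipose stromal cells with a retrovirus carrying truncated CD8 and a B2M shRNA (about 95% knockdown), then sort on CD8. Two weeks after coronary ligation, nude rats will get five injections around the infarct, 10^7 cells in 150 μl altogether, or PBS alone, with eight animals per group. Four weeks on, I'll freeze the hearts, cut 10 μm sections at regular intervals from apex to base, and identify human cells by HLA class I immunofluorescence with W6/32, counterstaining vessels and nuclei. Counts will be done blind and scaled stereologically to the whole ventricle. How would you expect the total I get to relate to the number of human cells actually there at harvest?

W6/32 recognises a conformational epitope on HLA class I heavy chains assembled with β2-microglobulin. Without B2M, the heavy chains fold poorly and mostly never reach the surface. I might wonder whether the heart would turn class I down, though inflammation generally pushes it up, but your shRNA has already removed most of the antigen before injection. Could the remaining 5% or so suffice? Perhaps for flow cytometry, but probably not reliably against autofluorescent infarct tissue. The construct is integrated and you sort for it, so most cells should still be dim at four weeks. Those you see will be enriched for weak knockdown or vector silencing.

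So I'd expect your total to fall well below the true number, possibly near the PBS background even with real engraftment. Blinding and stereology can't recover unstained cells. I'd count with a marker independent of B2M, such as human-specific Ku80 or lamin A/C, or Alu in situ hybridisation, after confirming that it labels sections of your sorted cells.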